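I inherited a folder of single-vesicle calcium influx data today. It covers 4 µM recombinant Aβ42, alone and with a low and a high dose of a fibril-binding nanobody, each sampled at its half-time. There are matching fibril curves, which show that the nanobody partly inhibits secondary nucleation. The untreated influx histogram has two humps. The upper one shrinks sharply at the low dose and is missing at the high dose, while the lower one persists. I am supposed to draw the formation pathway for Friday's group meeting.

The upper hump disappears completely even though secondary nucleation is only partly blocked. That is more suppression than the kinetics can explain, and primary production should be continuing anyway. I suspect the nanobody disarms these oligomers once they exist. If so, they might be primary, and the stubborn lower hump might be what the fibrils make.

Half-time samples cannot settle this. I need full time courses at perhaps three monomer concentrations, with plenty of lag-phase points. I will fit each histogram as a weighted sum of two reference shapes and plot both weights against fibril mass. Does the upper population get there first?

I also need a run with 2% seeds, checking that the lag collapses, and one with an unrelated small-molecule inhibitor of secondary nucleation. A primary population should be scarce in the former and persist in the latter. The quickest job is adding nanobody to preformed aggregates and recounting both humps, so I will start there.

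On Friday I will report the lost activity and leave the pathway arrows undrawn until these tests agree.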